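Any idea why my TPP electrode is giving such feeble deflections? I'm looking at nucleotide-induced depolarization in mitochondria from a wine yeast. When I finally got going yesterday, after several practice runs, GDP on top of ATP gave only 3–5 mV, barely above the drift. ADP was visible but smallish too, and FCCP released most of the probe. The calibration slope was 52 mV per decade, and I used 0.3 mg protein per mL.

Your GDP deflection may be normal. Fresh baker's yeast mitochondria can respond strongly to 1 mM GDP in the first trace, then settle within half an hour at just a few millivolts for hours. After several practice runs you would have missed the large response, though you'll need to check that your wine strain behaves this way.

The smallish ADP response could also mean too little TPP uptake from a dilute or aged suspension. Your slope is only about 12% below ideal, so it isn't the main problem. Release by FCCP shows there was a potential, but not that it was large.

Next time, have the electrode settled before the prep is ready, and start at 0.8 to 1 mg/mL. Calibrate in the chamber with steps up to about 3 µM TPP, add mitochondria, 2 mM ATP and then substrate, and wait for a plateau. Try 1 mM GDP, 1 mM ADP and finally 1 µM FCCP. Keep the suspension oxygenated, since anoxia comes quickly at that density. Report the first trace separately, then repeat from 15 to 30 minutes later until two responses agree. Only then compare with 0.3 mg/mL, where improvement with more protein indicates loading. Test ADP alone early and late too, since GDP can blunt its effect. A GDP response that drops once and holds doesn't mean a failed prep, whereas continued fading of both indicates ageing.

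If the practice runs included FCCP, carryover is the next suspect, because it lodges in the electrode membrane and chamber plastic. Better uptake with 0.1% fatty acid free BSA would fit, although BSA also helps aged mitochondria. Wash the chamber with ethanol, but rinse the electrode only with BSA solution and buffer, since ethanol damages PVC membranes.

Also look at what ATP alone did yesterday. In many yeast strains it opens a leak pathway, leaving little potential for GDP to lower. If TPP came out at that step, use 10 mM phosphate and keep magnesium above the ATP concentration.

Make the same additions without mitochondria so you can subtract artefacts, and if drift persists, recondition overnight in TPP or replace the membrane. Should GDP remain marginal, safranin O fluorescence works well at 0.3 mg/mL, and oxygen uptake is often the more sensitive readout of ADP production.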